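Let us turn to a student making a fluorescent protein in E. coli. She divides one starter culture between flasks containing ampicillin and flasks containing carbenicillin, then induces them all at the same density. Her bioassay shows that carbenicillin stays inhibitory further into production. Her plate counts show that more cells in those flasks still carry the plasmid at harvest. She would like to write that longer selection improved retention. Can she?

Yes, she can. You would hesitate if she had preserved the drug by lowering β-lactamase expression. Making less enzyme may lighten the cell's burden and improve retention by itself, so that comparison needs an antibiotic-free control. But remember where her cells came from. One starter supplied every flask, so the plasmid and its marker expression signals are identical. She changed only the drug. She should divide selective by plain colony counts, compare the replicate flasks, and report longer selection as the explanation, with her bioassay as support.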